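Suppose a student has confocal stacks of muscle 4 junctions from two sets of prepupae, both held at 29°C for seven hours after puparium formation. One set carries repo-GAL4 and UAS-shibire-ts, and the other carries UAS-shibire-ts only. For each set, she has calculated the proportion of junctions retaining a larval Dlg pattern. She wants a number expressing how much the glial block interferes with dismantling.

Call her experimental proportion E and her UAS-only proportion U. These animals differ in both carrying the driver and expressing shibire. Introducing D, the driver-only proportion, gives

E − U = (E − D) + (D − U).

The last term needs no shibire, yet with repo-GAL4 it can reach one half or more. Since E cannot exceed one, that term could explain most of her difference. Its size is poorly established across stocks, so she must measure D by running driver × background alongside both genotypes from the outset. Requiring the effect to exceed both controls gives excess arrest = E − max(D, U).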